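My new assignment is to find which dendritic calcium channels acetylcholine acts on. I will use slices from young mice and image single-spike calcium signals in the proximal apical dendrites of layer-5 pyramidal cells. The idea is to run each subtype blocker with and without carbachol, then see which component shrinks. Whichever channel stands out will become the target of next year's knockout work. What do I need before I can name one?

Each component will be a subtraction, which only isolates a channel if the spike stays the same. In these dendrites, N-type block broadens it by removing BK potassium channel activation, and calcium climbs by around a quarter. ML218 with NNC 55-0396 reduces both spike height and calcium. An apparent carbachol effect on either component could therefore reflect altered reshaping.

Other labs see different behaviour in other dendrites, so I need my own voltage measurements at the calcium site. I can load 0.2 mg/mL JPW1114 for 30 minutes, repatch without dye, image at 20 kHz, average four trials per condition and pool peak-aligned traces across cells. I will compare height and width across each blocker and vehicle, with and without carbachol.

I will also retest N-type block, whatever it first shows, by adding 1 μM ω-conotoxin-GVIA after local 1 μM iberiotoxin. A drop below iberiotoxin alone estimates N-type entry during a broadened spike.

Unless a selective blocker lowers calcium with the waveform intact, I will call its component drug-sensitive and will not use it to rank knockout candidates.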